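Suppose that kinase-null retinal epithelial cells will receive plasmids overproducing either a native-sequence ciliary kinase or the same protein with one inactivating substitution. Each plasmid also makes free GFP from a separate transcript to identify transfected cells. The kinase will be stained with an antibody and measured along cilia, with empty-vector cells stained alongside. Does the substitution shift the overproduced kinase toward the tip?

The usual approach compares mutant and wild type under one label, and its flaw appears when that label is fused to the protein. The reason follows from what makes up the signal.

Write a fusion's profile as P(allele, tag, expression). Subtracting wild type from mutant at matched expression gives D(tag) = P(mutant, tag) − P(wild type, tag). The tag drops out only if it affects both proteins equally. That can fail, as it does for an overproduced Tetrahymena kinase mutant whose tip enrichment differs between tags. Fusions therefore call for measuring D again with an unrelated monomeric tag.

Here, however, GFP comes from its own transcript and is never attached to the kinase. The measured difference is already D(untagged) = P(mutant, untagged) − P(wild type, untagged). Changing the marker's color would leave the localized molecule unchanged.

Go ahead with the ordinary comparison. Select green cells with similar kinase expression, plot staining from base to tip, and use the empty-vector null cells to assess antibody background. Report any shift above that background as the substitution's effect on the overproduced kinase.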